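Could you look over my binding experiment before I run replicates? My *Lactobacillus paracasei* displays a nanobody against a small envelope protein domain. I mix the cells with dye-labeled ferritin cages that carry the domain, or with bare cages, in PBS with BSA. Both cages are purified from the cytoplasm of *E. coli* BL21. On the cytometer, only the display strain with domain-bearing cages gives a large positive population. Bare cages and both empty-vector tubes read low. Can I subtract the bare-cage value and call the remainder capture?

Yes, that subtraction suits your system. I would hesitate if your particles were enveloped and harvested from mammalian cells. Their membranes bring along host glycoproteins that appear to bind lectins on lactobacilli, and particles lacking the envelope protein can then give an inflated blank. Albumin does not block that interaction, so a competing mannoside is added.

Your cages, however, are protein shells made in BL21 cytoplasm. They have no membrane and are not glycosylated, so that source of background is missing and you can keep your current buffer.

For the replicates, grow independent cultures and put the same number of washed cells in each tube. Match the two cage preparations by particle concentration, and check that they carry similar amounts of dye. Run both cages on both strains with identical washes and a single gate.

Calculate capture as the percentage of display cells positive with domain-bearing cages minus the percentage positive with bare cages. Show the empty-vector values alongside it, since they establish that binding of the domain requires your nanobody.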